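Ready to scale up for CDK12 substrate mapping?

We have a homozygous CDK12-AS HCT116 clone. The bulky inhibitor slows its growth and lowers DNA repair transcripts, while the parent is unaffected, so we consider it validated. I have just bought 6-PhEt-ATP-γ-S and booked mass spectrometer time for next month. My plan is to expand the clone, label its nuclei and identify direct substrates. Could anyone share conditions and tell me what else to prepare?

Prepare a tagged CDK12-AS construct and express it in your clone. A line can respond beautifully to inhibitor yet label so faintly that even the polymerase II C-terminal domain goes missing. Supplying more kinase can bring that domain into view and give roughly four times as many sites. The evidence is narrow, so pilot it in your cells. If the clone alone gives strong specific signal and known substrates, you can do without.

Before harvest, immunoblot to show that CDK12 went up, then pull down the tag and probe for cyclin K. Unpartnered kinase won't help you.

Plan on at least duplicates, with around 1 mg of nuclear protein apiece. Your negatives are parental nuclei plus analog and overexpressing nuclei plus normal ATP.

Leave the cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce them, centrifuge through 30% sucrose for 10 minutes at 1,000 × g, and give three washes. Take the nuclei up in 2 mL of the swelling buffer plus 0.5 mM MnCl₂ and 100 µM analog, with no ATP or GTP. Rotate at 30°C for two hours and spin down. I can't say which of these details are critical.

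Before using your booking, treat a little of each sample with p-nitrobenzyl mesylate and run a thiophosphate ester blot. Load both negatives, the plain clone and the overexpresser. You want an obvious specific increase in that last lane.

Then digest, capture the thiophosphopeptides and run them. Count a site only if every replicate has it and no negative does. Look for polymerase II in its noncanonical repeats, since trypsin can't cut the consensus ones.

Finally, overexpression can create artifacts. Compare your hits with phosphoproteomics of the plain clone after inhibition, and try a CDK12/13 inhibitor because CDK13 may compensate. Expect only partial overlap. Test your favorites with purified kinase, and don't rule out proteins you never detected.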